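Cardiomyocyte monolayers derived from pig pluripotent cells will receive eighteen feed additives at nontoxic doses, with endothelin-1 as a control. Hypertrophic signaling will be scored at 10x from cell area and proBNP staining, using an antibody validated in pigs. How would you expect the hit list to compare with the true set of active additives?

Model answer: Species cross-reactivity is the obvious concern, but the antibody is validated. More important, a hit must both respond and display that response, and assays with two requirements lose cases that meet only one. Mapping protein neighbors by biotin tagging, for example, misses those that are close but take the tag poorly.

Here the display is growth or stainable peptide, so the list may be too short. In human iPSC-derived cardiomyocytes, both readouts can miss two- to fivefold rises in NPPA or NPPB mRNA. Whether pig cells do likewise needs checking. Measure both transcripts by qPCR at 24 hours for every additive before calling any inactive, and include a prospective moderate control, such as 10 nM bryostatin-1. Raised transcripts with unchanged images would confirm the undercount.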